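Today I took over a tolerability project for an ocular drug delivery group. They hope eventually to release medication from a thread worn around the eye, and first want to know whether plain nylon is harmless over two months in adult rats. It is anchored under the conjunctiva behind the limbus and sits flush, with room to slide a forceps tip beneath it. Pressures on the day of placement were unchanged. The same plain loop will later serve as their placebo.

Whatever its purpose, this is a retained circumlimbal suture, and a flush fit is one way of giving rats gradual ocular hypertension. Pressure can start near 10 mmHg and reach 20 or more in three to five weeks, apparently because the loop tightens. Adult eyes do this too. The forceps check and the first readings would both miss it, and we might blame the material for injury caused by the fit.

I will ask for very loose placement, with the exposed spans visibly lifted off the conjunctiva when knotting is complete. Flush loops get replaced. The necessary clearance is unknown, and the evidence comes from few animals, so I will photograph a pilot set and adopt whichever fit keeps pressure normal for at least five weeks.

For the full two months, I will take pressures every Tuesday morning in awake rats. I am specifying in advance that an acceptable placebo eye stays below 20 mmHg on at least 80% of readings, subject to our baselines. Any failures or upward trends go in the report, since they are tolerability findings themselves.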